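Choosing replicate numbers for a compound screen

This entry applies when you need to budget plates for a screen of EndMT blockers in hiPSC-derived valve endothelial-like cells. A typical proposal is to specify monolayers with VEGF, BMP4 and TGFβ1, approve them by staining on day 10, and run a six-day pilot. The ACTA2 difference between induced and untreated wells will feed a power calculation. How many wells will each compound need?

1. Secure the baseline before calculating. Cultures specified this way can pass on day 10 and still turn mesenchymal untreated by day 16. Halving the detectable difference quadruples the wells required.
2. For new cultures, make progenitors on Matrigel in E6 using Wnt3a/BMP4, then FGF2/BMP4. From day 4, specify with 100 ng/mL VEGF alone and keep controls in it. This gives largely stable, inducible cells, although that expectation comes from one line.
3. Induce pilot wells on days 10–16 with E6, 100 ng/mL FGF2 and 50 ng/mL TGFβ1 to set the upper signal.
4. Compare PECAM1, NFATC1 and ACTA2 in untreated day-16 wells with day-10 and induced cells, because results differ between labs. Keep an established recipe that holds. If it drifts, run VEGF alone in parallel and switch once yield and stability suffice.
5. Take the well-to-well standard deviation, s, and the smallest worthwhile reduction, d, from a pilot whose controls stayed endothelial. For 80% power at a two-sided 5% level per comparison, budget about 16s²/d² wells per group.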